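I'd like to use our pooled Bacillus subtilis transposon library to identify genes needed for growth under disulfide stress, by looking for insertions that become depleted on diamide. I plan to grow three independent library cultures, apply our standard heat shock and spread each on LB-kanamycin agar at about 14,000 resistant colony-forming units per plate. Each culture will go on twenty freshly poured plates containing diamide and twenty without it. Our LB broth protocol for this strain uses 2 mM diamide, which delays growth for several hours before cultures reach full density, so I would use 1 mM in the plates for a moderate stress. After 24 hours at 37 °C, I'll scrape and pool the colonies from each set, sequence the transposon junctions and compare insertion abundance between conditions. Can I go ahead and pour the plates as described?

The way your broth cultures behave tells us something about the dose. Several hours of delay followed by full growth is what you'd expect if the cells are using up the diamide. It oxidises their thiols, they reduce those thiols again, and each round consumes some reagent. So recovery from 2 mM may mean they waited until it was mostly gone, and it doesn't show that they can grow in 1 mM.

Now think about how many cells share that job. A typical broth inoculum has around a million to ten million cells per millilitre. Your plate has 14,000 cells on roughly 25 mL of agar, or about 600 per millilitre. Even at half the concentration, each cell faces something like a thousand to ten thousand times more diamide. Whatever it clears nearby will be replaced by diffusion, which covers millimetres within an hour or so. Some will react with the medium, but that happens in broth too, and I wouldn't count on it in fresh plates.

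The heat shock adds to my concern. If it is there to activate a spore stock, those spores must germinate and grow out in diamide. If these are vegetative cells, they arrive with heat-damaged proteins. Either way, the broth protocol may be a poor guide to their tolerance.

The risk is that you get almost no colonies at 24 hours. Your coverage is otherwise good, at 280,000 colonies per culture per condition, or dozens per gene on average. But at 1% survival you'd have 2,800, fewer than the number of genes, and insertions would disappear by chance or be swamped by resistant mutants. Three replicates and untreated controls would reveal that failure without rescuing the screen. Crowding bothers me much less, since small, closely spaced colonies are workable for a pooled harvest.

So don't pour the sixty diamide plates yet. Run a small series first, say 0, 0.05, 0.1, 0.2, 0.5 and 1 mM, using the heat-shocked library at your intended density and keeping plate volume and age as planned. Choose the dose that gives visibly smaller colonies at 24 hours while keeping counts close to the control. I can't be certain that 1 mM will fail, but I think it's likely enough to justify the extra day.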